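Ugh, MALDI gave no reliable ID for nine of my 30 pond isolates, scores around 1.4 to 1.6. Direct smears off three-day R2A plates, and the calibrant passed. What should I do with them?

Rerun them with formic acid, then sequence the 16S of any that still fail. Nine misses out of 30 is normal for pond isolates, which are poorly covered by largely clinical libraries, but poor extraction is cheaper to rule out first.

Your existing spectra are the quickest guide. Plenty of sharp peaks with no match suggests a library gap, while sparse, noisy peaks suggest preparation. Check the plates too, and restreak anything that looks mixed.

Use the youngest growth you can, ideally 24 to 48 hours old. Make thin duplicate smears without picking up agar, add 1 µL of 70% formic acid, let it dry, then add 1 µL of HCCA matrix. Include an isolate that scored well as a control. For slimy, pigmented or tough colonies that still give weak spectra, do the full ethanol, formic acid and acetonitrile tube extraction. On the usual Bruker scale, 1.7 supports a genus and 2.0 a probable species.

If a good spectrum still scores below 1.7, stop repeating it. Amplify with 27F and 1492R, sequence both directions, and compare with type strains in EzBioCloud, which should usually give you a genus. Anything below about 98.7% identity could be a new species. Freeze glycerol stocks now, since pond isolates can die quickly on plates, and save the spectra for your own library.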